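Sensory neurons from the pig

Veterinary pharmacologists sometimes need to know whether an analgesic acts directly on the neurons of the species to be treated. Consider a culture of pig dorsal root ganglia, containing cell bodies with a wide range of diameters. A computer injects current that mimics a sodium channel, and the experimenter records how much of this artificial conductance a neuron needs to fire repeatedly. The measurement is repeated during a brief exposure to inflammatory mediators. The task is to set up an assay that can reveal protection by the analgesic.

The choice of cells largely determines sensitivity. Small neurons are tempting because many are nociceptors, but they tend to start near the transition to repetitive firing. Mediators bring small and larger cells to a similar endpoint, so medium–large cells can provide several times the signal. Expect their threshold to roughly halve.

This guidance rests on limited data, and the usual 30 µm boundary may not suit pigs. Run a vehicle pilot across diameters, measure drift without mediators, and select a size class with a high baseline and a clear fall.

Use transiently spiking cells, keep temperature and virtual kinetics fixed, and reset the membrane to −65 mV in each condition. Find rheobase to within 50 pA with two-second steps. Increase conductance, rechecking rheobase, until that stimulus evokes more than three spikes. Divide by capacitance to obtain g*.

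Compare Δ = g*(before) − g*(during) between treatments, allowing for baseline. Retain cells converted by mediators alone as zeros, which rules out log ratios. If the analgesic's target occurs only in small neurons, study those in greater numbers or change the readout.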